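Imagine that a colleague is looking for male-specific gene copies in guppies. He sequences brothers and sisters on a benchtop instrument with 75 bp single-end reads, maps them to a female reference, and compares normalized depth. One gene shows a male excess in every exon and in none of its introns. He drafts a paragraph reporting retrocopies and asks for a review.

Get long reads from the same brothers and sisters before reporting retrocopies. Duplicates with intact introns can give this short-read pattern too. Compare the sexes using both a standard genomic alignment and a splice-aware GMAP alignment, as the standard one alone can overlook a true retrocopy. A male excess extending through the introns supports intron-containing copies, or a mixture if direct exon joins accompany it. An excess restricted to directly joined exons supports the draft. For now, change the claim to "the exons are amplified in males".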